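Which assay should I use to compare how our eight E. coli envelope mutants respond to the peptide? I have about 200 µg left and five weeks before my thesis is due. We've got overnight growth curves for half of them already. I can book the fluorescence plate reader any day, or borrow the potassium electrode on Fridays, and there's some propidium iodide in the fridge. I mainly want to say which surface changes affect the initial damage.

Use propidium iodide uptake kinetics on the plate reader. It compares all eight mutants with the parent in one run, uses little peptide and reports early inner membrane damage, which overnight curves can't resolve.

1. Wash mid-log cells gently and resuspend at OD600 0.2 in 5 mM HEPES, pH 7.2, with 5 mM glucose. Use 100 µl per well in black plates with 5 µg/ml dye.
2. In week one, titrate peptide on the parent and choose two submaximal doses. Dilute it in low-binding tubes and freeze single-use aliquots.
3. Record a five-minute baseline at about 535 nm excitation and 617 nm emission, add peptide, and read every minute for 30 minutes.
4. Include untreated and heat-killed cells for every strain, since envelope mutants can be leaky already. Compare lag and initial slope, normalised to those controls.
5. In weeks two and three, run duplicates on three separate days. That is 108 treated wells, or 108 µg at an average of 10 µg/ml. If you need higher doses, use just one or move to 384-well plates.

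If a precursor-supply mutant such as galU responds like the parent, it may retain some of the affected LPS sugar, so check the matching transferase mutant (waaG for galU), if you have it, before calling that sugar unimportant.

Use the electrode only to confirm one or two interesting mutants, or if the peptide kills without dye uptake, since small pores can pass potassium but exclude the dye. Its larger volume costs much more peptide. Skip the remaining growth curves, which may rank the strains differently anyway, and keep the last two weeks for writing.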